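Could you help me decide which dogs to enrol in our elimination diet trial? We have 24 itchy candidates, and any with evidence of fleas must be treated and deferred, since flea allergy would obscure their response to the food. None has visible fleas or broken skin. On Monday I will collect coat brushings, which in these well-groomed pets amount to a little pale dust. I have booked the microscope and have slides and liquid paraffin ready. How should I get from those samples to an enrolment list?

Such clean coats will hold only a speck or two of flea dirt, if any, and that is where slides fail. Microscopy alone may miss roughly half the detectable positives, whose improvement on later flea treatment could be credited to diet.

Halve each sample while dry. Put half on white blotting paper with three drops of water, let it dry for ten minutes, tap off the debris and look for reddish halos. Examine the remainder in paraffin. Defer any dog positive on either. Evidence is limited, so log both results to check the gain.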